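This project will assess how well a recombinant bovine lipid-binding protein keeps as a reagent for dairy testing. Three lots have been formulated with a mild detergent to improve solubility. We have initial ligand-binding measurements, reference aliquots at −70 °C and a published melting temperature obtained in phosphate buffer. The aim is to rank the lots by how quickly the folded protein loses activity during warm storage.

The storage temperature will be fixed only after melting has been measured in the final formulation. Subtracting a few degrees from the published value could leave much of the protein unfolded. Scaffolded trimers of the wild-type SARS-CoV-2 receptor-binding domain, for example, melt around 49 °C without detergent but around 37 °C in 0.75% CHAPS, and need holding near 25 °C. Evidence across proteins is sparse and includes stabilisation, so we will determine our own shift.

**Temperature selection.** Formulated and detergent-free samples will undergo tryptophan fluorescence scans from 20 to 95 °C. The midpoint will be defined as the steepest part of the first transition in barycentric mean wavelength. All lots will be held 10–12 °C below the lowest formulated midpoint, or cooler if unfolding has already begun there.

**Outcome.** Lots will be ranked by binding relative to their frozen references on days 0, 1, 3 and 7, then weekly.

**Interpretation.** An early fall will prompt a cooler repeat. Neither absent aggregates nor binding retained after cooling will count as proof of continuous folding.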